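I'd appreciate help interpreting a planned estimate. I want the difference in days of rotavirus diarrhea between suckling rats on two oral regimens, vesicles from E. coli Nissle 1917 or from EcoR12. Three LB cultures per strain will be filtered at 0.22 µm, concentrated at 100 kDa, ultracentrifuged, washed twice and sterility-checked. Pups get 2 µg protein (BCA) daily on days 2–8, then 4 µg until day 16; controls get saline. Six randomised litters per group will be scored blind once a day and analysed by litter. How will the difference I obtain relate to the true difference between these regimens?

Between flask and pup, filtration loses some large vesicles, concentration and washing remove most soluble protein, and ultracentrifugation leaves some small vesicles behind. Because you dose by protein afterwards, differences in recovery mostly affect how much culture you need.

The pellet can also retain flagella and other large protein assemblies, which BCA counts, so equal protein need not mean equal vesicle numbers. That could matter considerably for a claim about potency per vesicle, especially as flagellin stimulates immunity. Your regimens, however, are these preparations at these protein doses, so whatever co-purifies is part of the treatment being compared.

At the other end, daily scoring misses the exact start and finish of diarrhea and some brief episodes. Those timing errors should largely cancel between groups. Appreciable bias would require one regimen to change the daily pattern of symptoms or the chance of obtaining a scorable stool, and nothing here suggests that. Record unsuccessful collections separately from normal stools.

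Assuming the same rotavirus challenge across groups, your difference should be an approximately unbiased estimate of the true difference between the regimens as prepared, with no predictable inflation or shrinkage. Report the difference in litter means with its confidence interval. With six litters per group, the 95% interval will extend about 1.3 between-litter standard deviations either way, so a small difference may remain unresolved. Attributing it specifically to vesicles would require further purification.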